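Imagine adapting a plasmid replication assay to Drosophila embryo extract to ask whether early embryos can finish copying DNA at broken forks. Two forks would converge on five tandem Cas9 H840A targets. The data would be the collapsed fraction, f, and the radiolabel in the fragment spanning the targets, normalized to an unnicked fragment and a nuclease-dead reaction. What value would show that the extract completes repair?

Each collapse breaks one of two daughters, so without repair the signal is 1 − f/2, adjusted for replication efficiency. The excess above that, divided by f/2, estimates repair per collapse.

Zero excess need not mean an incapable extract. In Xenopus egg extract, five H840A targets give no detectable completion, whereas one gives detectable, variable synthesis. Should fly extract behave likewise, you would miss its repair capacity. Therefore measure a one-target plasmid alongside, several times. Keep the array if it clearly exceeds baseline and repairs equally well per collapse. If it repairs less, use one target.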